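How much of a fragile molecule must survive for us to find it? The thioester bond joining ubiquitin to a protein's cysteine is often thought too delicate for mass spectrometry. Yet with abundant material and no reducing agent, it can be identified after boiling, electrophoresis and digestion, because some linked peptide remains.

Wherever a remnant is enough for detection, calling something fragile is a poor reason not to look.

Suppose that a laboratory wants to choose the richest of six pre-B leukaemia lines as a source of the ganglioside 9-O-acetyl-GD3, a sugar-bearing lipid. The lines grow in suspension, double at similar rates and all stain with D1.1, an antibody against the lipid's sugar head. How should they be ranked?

The delicate bond here holds an acetyl group to a sugar, sialic acid. Few would try a protein blot for such an antigen, but protein-bound 9-O-acetyl sialic acid, like the thioester, can come through a gel. The analogy cannot say which proteins will appear. As it happens, D1.1 detects many in pre-B leukaemia lysates, probably through similar sugars. Choosing the brightest cells could therefore mean growing litres of a poor lipid source.

Staining cannot be assigned to the ganglioside alone. Blot a lysate of each line, watching for a band near 100 kDa, attributed to sialylated nucleolin, and another near 75 kDa. For the ranking itself, extract lipids from equal cell numbers, avoid alkaline treatment, and measure the ganglioside by mass spectrometry.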